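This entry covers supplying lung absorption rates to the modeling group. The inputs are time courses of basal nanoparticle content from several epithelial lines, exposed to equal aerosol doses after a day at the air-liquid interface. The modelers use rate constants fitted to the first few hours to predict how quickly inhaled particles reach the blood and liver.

1. Before dosing, collect surface liquid from unrinsed spare inserts, because its depth can vary severalfold between lines. Depth (µm) equals 10 × µL / cm². Image layers under 10 µm confocally.
2. Add the nebulized depth and compare totals, since deeper liquid dilutes particles and lengthens their route.
3. Assay apical rinses, cells and basal medium separately, early and late. Otherwise, time spent in liquid gets fitted as slow absorption.
4. If deeper cultures lag, retest at matched depths with intact barriers before releasing constants. The effect is unproven and has no validated correction.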